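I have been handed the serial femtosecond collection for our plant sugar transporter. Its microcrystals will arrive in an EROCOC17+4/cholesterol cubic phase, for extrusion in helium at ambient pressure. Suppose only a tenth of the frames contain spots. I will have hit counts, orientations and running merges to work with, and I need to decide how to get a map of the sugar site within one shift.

The natural first move is to stay at 20 °C and record for longer, but my shift is fixed. With A2A receptor microcrystals in this lipid, injection at 4 °C almost doubles indexed output, despite a lower indexed share of hits. Reflection measurements grow by about a third. For our transporter, that is a possibility to test.

Why does it work? The cold stream is wider and breaks off less. The longer beam path probably contributes, but much of the gain may come from the stream staying in the beam, where lumps could be shot repeatedly. The split is unsettled. It does not alter my choice of test, though it is a reason to remove consecutive patterns with matching orientations.

After verifying cold tolerance of lipid and crystals, I will run one loading at 20, 4 and 20 °C, with settled temperatures and unchanged settings. I will compare indexed yields and then equal-time merges, reloading if the warm runs differ widely. If the cold merge leads both by more than their gap, I will collect cold. Otherwise I will stay warm.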